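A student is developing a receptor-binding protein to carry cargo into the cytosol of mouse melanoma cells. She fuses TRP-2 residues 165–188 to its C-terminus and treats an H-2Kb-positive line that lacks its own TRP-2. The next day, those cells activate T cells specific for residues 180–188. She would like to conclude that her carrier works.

**Does activation establish delivery?**

No. Her fusion ends at the epitope's final anchor, so it may load surface MHC-I without entering cells.

**What should she build instead?**

She should extend the native sequence to residues 201–204. This 13–16-residue tail blocks outside loading yet allows proteasomal processing. Tails under seven residues may prevent presentation altogether.

**How can she check lengths borrowed from just one other epitope?**

She should test several at 0.2–1 µM, keeping the strongest that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C.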